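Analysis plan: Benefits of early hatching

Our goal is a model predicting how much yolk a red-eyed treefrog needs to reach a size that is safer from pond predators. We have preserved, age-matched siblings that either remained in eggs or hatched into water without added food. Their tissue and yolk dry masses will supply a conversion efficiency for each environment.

Before fitting anything, we will inspect both groups' guts, scoring yolk, foreign material and feces separately. Hatchlings may fill their guts from apparently clean water within two days. Crediting that gain to yolk would make the model underestimate the yolk required.

Only samples preceding ingestion will supply efficiencies, calculated as dry tissue gained over dry yolk lost, excluding gut contents. Later advantages will enter as growth in water, possibly reflecting yolk use, feeding or both. Evidence for such ingestion is qualitative and from one species, so our own scores will set the cutoff.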